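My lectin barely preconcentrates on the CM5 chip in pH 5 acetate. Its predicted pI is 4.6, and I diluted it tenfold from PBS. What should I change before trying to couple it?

Lower the pH and remove the salt. At pH 5 your lectin is probably slightly negative, like the dextran, and the roughly 15 mM salt carried over from PBS further weakens any attraction.

Desalt into 10 mM acetate just before use, then scout pH 4.5, 4.2 and 4.0 at 20 to 50 µg/mL with two-minute injections over an unactivated surface. Use the highest pH that gives enough uptake. Going below about 3.5 rarely helps because the dextran loses its charge.

If uptake stays poor or the lectin dislikes acid, biotinylate it lightly in PBS, remove the free biotin and capture it on streptavidin. Either way, confirm activity with a known glycoprotein. If it recognises glucose or mannose, it may bind dextran itself, making a dextran-free C1 chip the better choice.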